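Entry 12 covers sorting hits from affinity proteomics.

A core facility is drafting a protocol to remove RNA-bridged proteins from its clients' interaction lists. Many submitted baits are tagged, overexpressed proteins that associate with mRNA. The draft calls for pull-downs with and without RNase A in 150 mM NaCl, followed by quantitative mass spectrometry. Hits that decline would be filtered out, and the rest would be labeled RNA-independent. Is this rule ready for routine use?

The rule can pass hits that RNA helps to retain. It would pass PABP, HSP70 and RPS3 with overexpressed CERKL, although all three lose binding on high-salt digestion and tolerate the salt itself. My own suspicion is that compact particles keep the enzyme away from the RNA until salt relaxes them.

To correct the protocol, add high-salt digests with matched controls.

1. Prepare two aliquots of the same lysate at each of 150, 450 and 600 mM NaCl.
2. Add 100 µg/mL RNase A to one and buffer to the other, incubate identically, and capture the bait.
3. Normalize each hit to recovered bait and compare within pairs.

Classify hits lost on digestion at 150 mM as RNA-dependent, with no further testing. Flag those that decline only with enzyme plus high salt as RNA-dependent at high salt. These concentrations will not necessarily suit every client's bait, so retest at an intermediate level when salt alone strips a hit.

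Revise the draft to reserve the RNA-independent label for hits that withstand digestion across the series.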